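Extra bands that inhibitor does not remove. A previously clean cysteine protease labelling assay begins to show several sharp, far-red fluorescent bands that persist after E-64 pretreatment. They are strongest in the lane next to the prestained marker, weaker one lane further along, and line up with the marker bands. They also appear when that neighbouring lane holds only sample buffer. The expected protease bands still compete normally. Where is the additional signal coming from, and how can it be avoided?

The signal comes from the prestained marker. Its blue dyes fluoresce strongly in the far-red, so even a trace carried into nearby wells gives sharp bands. Their alignment with the ladder, fading with distance and presence in a buffer-only lane all point to spillover. E-64 has no effect because no protease is involved, and the normally competed bands show that the assay still works.

The simplest fix is to load much less marker. Dilute it about tenfold in sample buffer, or use 0.2 to 0.5 µL, and leave one or two lanes containing only sample buffer between it and the samples. Load the marker last with a fresh tip, avoid overfilling, and start the run promptly. Since the problem is new, check whether the marker product, loading volume or scanner gain has changed.

If the bands persist, look for torn well dividers or a gel separating from its plates, either of which lets marker leak sideways. A gel run without marker should be clean. If it is not, replace the sample buffer, which may have been contaminated by a shared tip.

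For faint targets, use an unstained ladder and visualise it by staining after the scan. Existing gels remain usable where the protease bands are clear of the marker bands, but any overlapping lanes should be rerun before quantification.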